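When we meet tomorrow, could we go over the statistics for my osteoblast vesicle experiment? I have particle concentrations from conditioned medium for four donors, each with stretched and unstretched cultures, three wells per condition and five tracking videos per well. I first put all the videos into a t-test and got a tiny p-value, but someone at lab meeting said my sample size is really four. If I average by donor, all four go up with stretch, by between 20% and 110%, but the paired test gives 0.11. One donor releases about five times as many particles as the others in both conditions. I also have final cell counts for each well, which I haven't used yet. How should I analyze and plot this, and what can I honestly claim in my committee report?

Yes, let's go through it tomorrow. Your sample size is four, since wells and videos are repeat measurements of each donor. I'd run the paired test on logged values, because your high producer probably dominates the raw differences and inflates their variance.

1. Average the five videos for each well, and subtract a medium blank if you have one.
2. Multiply by medium volume and divide by that well's cell count. Check whether stretch changed the counts, since cell loss could inflate particles per cell.
3. Average the three wells, then take logs of the eight resulting values.
4. Run a paired t-test, and back-transform the mean difference and its 95% confidence interval to get a fold change. Skip Wilcoxon, which cannot give a two-sided p below 0.125 with four pairs.
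5. Plot each donor as two connected points on a log axis, with the wells shown faintly behind.

For the report, you can write, "Particle concentration was 20 to 110% higher with stretch in all four donors," followed by the per-cell fold change, interval and p-value. Call it consistent but preliminary, and mention that you chose logs after the untransformed test gave 0.11. Say "particles," because tracking also counts debris and aggregates.

Bring the per-well spreadsheet and any viability data, and we can estimate how many donors would confirm it.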